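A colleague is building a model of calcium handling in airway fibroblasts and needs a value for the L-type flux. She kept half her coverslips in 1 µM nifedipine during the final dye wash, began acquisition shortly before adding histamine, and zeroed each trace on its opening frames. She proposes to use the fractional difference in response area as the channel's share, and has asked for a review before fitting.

That fraction cannot yet become a model parameter. Nifedipine may itself increase fibroblast Ca²⁺, and zeroing afterwards hides a lifted baseline or drained stores, either of which imitates block. This is thinly documented, so test your cultures.

Start with roughly 50 mM KCl, substituted for NaCl. If histamine-responsive cells show no entry, an L-type term is probably unnecessary. Otherwise, film two untreated minutes and the entire five-to-ten-minute nifedipine wash-in before histamine, alongside vehicle controls. Should the drug raise Ca²⁺, discard the estimate. Subtracting its trace will not correct for altered stores.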